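Does everything on a specimen reach the microscope? To locate an aphid's feeding site, botanists freeze the insect with its mouthparts still in the leaf. A direct stream of liquid nitrogen tends to sweep away both insect and mouthparts. An attachment that serves in life may fail during preparation.

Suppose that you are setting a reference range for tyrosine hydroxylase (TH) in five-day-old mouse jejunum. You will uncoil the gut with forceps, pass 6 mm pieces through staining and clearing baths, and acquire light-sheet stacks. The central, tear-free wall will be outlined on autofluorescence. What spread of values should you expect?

Natural attachments again face traction and flow, and whatever they release drops out of the record. The inner wall is the leaf, the outer muscle is the insect, and the myenteric plexus, like the mouthparts, leaves with it. Peeled pieces give low totals and probably low means, while incoming axon bundles independently push means up. The range may therefore be too wide, by an unknown amount.

Because peeled gut can look whole, even on a casual reading of micrographs, screen every piece:

1. Generate 3D surfaces from autofluorescence and TH.
2. Turn each model, looking for steps from muscle down to submucosa.
3. Keep only wall where both myenteric and submucosal plexuses are complete.
4. Viewing TH, cut away bundles that enter from outside.
5. Exclude lumen and mucosa, and measure with and without trimming to estimate the bias.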